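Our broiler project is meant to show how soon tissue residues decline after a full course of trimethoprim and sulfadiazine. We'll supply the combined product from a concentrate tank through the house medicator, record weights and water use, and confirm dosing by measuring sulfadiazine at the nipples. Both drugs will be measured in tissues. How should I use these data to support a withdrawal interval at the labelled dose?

First establish that the birds receive that dose of both drugs. Trimethoprim can largely disappear between uniform-looking concentrate and drinker while the sulfonamide stays near target. Low residues could then reflect underdosing, making your withdrawal interval too short.

Losses are poorly characterised across systems, so assay both drugs at several nipples before each tank renewal and 1, 4, 8 and 12 hours afterwards. For each, sum concentration (mg/L) times intake (L/kg) over the day. If either dose falls short, fix delivery and reassay before collecting depletion data.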